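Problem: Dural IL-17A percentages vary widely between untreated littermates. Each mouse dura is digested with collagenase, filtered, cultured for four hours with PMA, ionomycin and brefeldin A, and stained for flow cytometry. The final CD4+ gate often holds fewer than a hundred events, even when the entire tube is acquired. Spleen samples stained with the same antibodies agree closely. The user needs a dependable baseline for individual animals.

Stimulate the dura as an intact sheet, and move digestion to after the incubation. Dural cells stimulated in suspension are reported to survive substantially less well, perhaps because digestion leaves them too stressed for hours of activation. That explanation is untested.

Losing cells adds scatter. For a positive fraction p among n cells, the counting standard error is √(p(1−p)/n). A 10% reading therefore carries about three percentage points of error with 100 cells, against one point with 900. Uneven death among subsets could also shift the result.

1. Peel the dura off the skullcap in ice-cold PBS without cutting it up.
2. Immerse it in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's working concentration. Allow 4 hours at 37°C in 5% CO₂.
3. Digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
4. Vortex, pipette firmly and strain at 70 µm. Wash twice with cold PBS and transfer to a V-bottom plate.
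5. Apply the viability dye and surface antibodies. Fix, permeabilize and stain for IL-17A.

Two untested precautions are reasonable. Include brefeldin A during digestion, since its effect is reversible, and pellet the stimulation medium so that cells which left the tissue can rejoin the sample.

Confirm the fix by running both orders on a few matched duras with identical reagents. Record viability, absolute live CD4+ counts and signal above a whole dura given only brefeldin A. Counts are essential because the dye misses disintegrated cells. The benefit rests on one laboratory's unquantified observation, and these concentrations are not proven optima. Keep stimulating spleen as a suspension, and note that difference when comparing tissues.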